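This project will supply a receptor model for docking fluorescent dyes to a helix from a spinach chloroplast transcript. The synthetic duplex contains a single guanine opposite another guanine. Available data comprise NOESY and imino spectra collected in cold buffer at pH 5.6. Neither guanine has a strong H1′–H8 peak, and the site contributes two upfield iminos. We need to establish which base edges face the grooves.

**Working model.** We will assume a Hoogsteen pair exchanging between syn–anti and anti–syn. The anti imino and amino bond to the syn O6 and N7, leaving the syn imino exposed but potentially visible in this buffer. Exchange can broaden away the strong syn NOE, so routine anti restraints could present the wrong edges for docking. Broadened peaks will supply no distances.

**Primary test.** We will substitute N1-methylguanosine for one guanine, blocking imino donation and trapping it syn. We will assign syn if carbon–proton correlation places its C8 roughly 4 ppm downfield of helical anti values and its H1′–H8 NOE approaches cytosine H5–H6.

**Validity check.** Trapping has been tested in few duplexes, so we will require the syn imino to vanish while all others barely move. Widespread shifts will disqualify the analogue as a stand-in.

**Output.** If both checks pass, each orientation will become a separate receptor. The syn residue may adopt trans α and γ torsions with a C3′-endo sugar, and we will not shorten the C1′–C1′ distance.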